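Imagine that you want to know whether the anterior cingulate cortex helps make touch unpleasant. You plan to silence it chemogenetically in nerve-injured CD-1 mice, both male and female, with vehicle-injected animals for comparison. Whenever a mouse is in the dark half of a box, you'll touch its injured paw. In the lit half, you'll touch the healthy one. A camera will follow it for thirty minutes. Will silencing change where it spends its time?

Now, to see a behavior diminish, you need that behavior in your controls. We know that in C57BL/6J mice, under one protocol eleven days after nerve injury, males head increasingly for the light while females can show no detectable trend. Your strain is different, so you have to look. If it happens here, lumping the sexes together could make an important circuit seem unimportant.

So cut the session into six five-minute pieces, and draw percent time in light for every vehicle mouse, males on one graph and females on another. Notice where they start. Subtract the first piece from the last, and put a confidence interval around each sex's average. Is the whole interval above zero? Then you have a rise to work with.

Be careful about what you call that rise. Habituation could produce it, just as early exploration could flatten a curve despite real avoidance. To speak about avoidance, you need injured animals of that sex that receive no touches.

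Where you have a rise, compare the shifts under silencing and vehicle directly, with an interval. Where you don't, display the data and report the silencing effect as inconclusive.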